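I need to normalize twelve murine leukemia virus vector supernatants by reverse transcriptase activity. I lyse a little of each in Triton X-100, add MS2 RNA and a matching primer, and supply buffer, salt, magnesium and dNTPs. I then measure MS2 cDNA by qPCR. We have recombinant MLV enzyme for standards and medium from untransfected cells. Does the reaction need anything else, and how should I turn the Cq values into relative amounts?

The meaning of a reverse transcription signal depends on where the DNA is made. When melittin-permeabilized MLV copies its own genome inside the core, dNTPs and IP6 can be insufficient, and efficient synthesis calls for millimolar ribonucleotides, such as 6.7 mM ATP or CTP. You are lysing the particles and measuring copies of added MS2 RNA. Released enzyme working on a supplied template needs neither ribonucleotides nor IP6, so your usual mix is appropriate.

1. Clear cell debris from the supernatants, and give all twelve the same handling and number of thaws.
2. Lyse equal volumes in your Triton buffer with RNase inhibitor. Dilute the lysates as you normally do so that detergent and medium do not inhibit the reaction.
3. Prepare a tenfold dilution series of recombinant enzyme in a matching background.
4. Distribute one master mix containing MS2 RNA, primer, buffer, salt, magnesium and dNTPs. Add standards or lysates in replicate, testing at least two dilutions of each sample.
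5. Include the untransfected medium to measure background activity. Use wells without enzyme and wells without MS2 RNA to reveal contamination or nonspecific amplification.
6. Run your normal reverse transcription incubation, keeping its duration identical for all wells, and follow with qPCR. Inspect melt curves if you use a DNA-binding dye.
7. Fit the standards to Cq = m × log₁₀(activity) + b. Calculate each unknown as 10^((Cq − b)/m), then multiply by its dilution factor.
8. Accept values that lie within the linear range, stand well above background and agree across dilutions. If the more dilute sample gives a higher corrected value, suspect inhibition and dilute further.

Divide each activity by that of your chosen reference supernatant, and adjust volumes inversely to those ratios. This matches the samples for enzyme activity, although their transducing titers may still differ.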